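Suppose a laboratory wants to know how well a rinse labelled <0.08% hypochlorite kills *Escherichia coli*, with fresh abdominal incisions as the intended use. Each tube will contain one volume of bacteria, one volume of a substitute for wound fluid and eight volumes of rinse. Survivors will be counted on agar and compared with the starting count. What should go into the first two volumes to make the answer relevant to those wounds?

Most people would first match the wound fluid's total protein, which points to albumin plus erythrocytes. But survivor counts reflect how much chlorine remains to attack bacteria while organic matter consumes it, and equal protein need not give equal killing. Against *S. aureus* and *P. aeruginosa*, that load understates this rinse's killing in tenfold-diluted acute exudate. Low albumin alone overstates it by several log10.

The substitute must therefore be chosen by the killing it permits, and a final 2 g/L peptone with 0.3 g/L albumin comes much closer.

Now work backwards through the tenfold dilution. The bacterial volume needs 20 g/L peptone, supplied by sterile broth containing 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride at pH 7.2. The second volume needs 3 g/L bovine albumin. Hold them together for two minutes, add the rinse, and neutralize for counting at 1, 5 and 15 minutes.

The match is known for those two species, so applying it to *E. coli* is an extrapolation. State that, and use peptone plus albumin as the working load.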